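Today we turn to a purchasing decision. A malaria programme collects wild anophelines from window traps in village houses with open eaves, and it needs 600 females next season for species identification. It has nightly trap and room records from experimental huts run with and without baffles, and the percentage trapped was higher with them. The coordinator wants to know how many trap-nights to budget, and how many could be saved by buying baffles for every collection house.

To fill specimen tubes, you need mosquitoes per trap-night. Scaling up the expected yield by the improvement in percentage could leave you short, because that percentage can gain some 20 points simply through fewer mosquitoes being found in the room. Baffles may be keeping them outside.

So lay out mean trap, room and combined counts of female anophelines for each configuration. Estimate each baffled-to-open ratio with an interval, adjusting for date, sleeper and hut. Then calculate the budget as 600 divided by the mean trap catch with open eaves, since those huts resemble the village houses. For the budget with baffles, divide that answer by the trap ratio, and repeat at both ends of its interval.

If the trap ratio is around one or lower while room counts fall, you have no demonstrated saving, although a wide interval leaves room for one. If trap catches rise and the combined count holds, diversion is credible and you can price the benefit. Experience varies among research groups, so verify the yield in a few local houses before ordering.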